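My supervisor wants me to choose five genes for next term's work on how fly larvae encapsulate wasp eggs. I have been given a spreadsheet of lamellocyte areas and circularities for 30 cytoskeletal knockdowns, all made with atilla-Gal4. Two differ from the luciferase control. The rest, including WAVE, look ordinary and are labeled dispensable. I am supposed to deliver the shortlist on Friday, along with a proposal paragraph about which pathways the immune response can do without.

I cannot exclude pathways using this sheet. Its driver starts late and is relatively weak, so ordinary-looking cells may simply have kept their protein. The WAVE row cannot settle that, because lamellocytes look normal even when WAVE or Arp2/3 is gone.

On Friday I will propose keeping the two hits and rescreening the rest with Tep4-Gal4. This familiar progenitor driver also outshines atilla-Gal4 in lamellocytes, although that comparison rests on reporters and I must verify depletion myself. I will use two hairpins per gene, retain luciferase, and add frl RNAi. Only when the frl cells turn stellate and their circularity (4π × area / perimeter²) drops will I read the other rows. Before dismissing a gene, I want staining that shows its protein lost from lamellocytes and preserved in nearby plasmatocytes. Without an antibody, it stays unresolved.

Then I will pick five, retesting with a later driver any that reduce lamellocyte numbers. My paragraph will make no claim about immunity yet, since that requires scoring encapsulated eggs directly.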